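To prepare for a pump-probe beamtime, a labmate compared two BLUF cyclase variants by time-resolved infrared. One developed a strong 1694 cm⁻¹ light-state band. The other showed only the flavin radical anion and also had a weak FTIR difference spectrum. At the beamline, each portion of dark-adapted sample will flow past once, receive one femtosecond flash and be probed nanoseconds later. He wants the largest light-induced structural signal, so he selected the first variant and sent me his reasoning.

His choice is sound. Spectra like the second variant's can understate enzyme activity under continuous light, where rare switching events add up and protein already active in darkness also contributes to turnover.

Here each molecule gets one flash, so nothing accumulates, and any pre-activated protein would cancel from his difference signal as well. Yield per excitation is the quantity he needs, and time-resolved infrared reports it directly. Steady-light kinetics would not alter the selection. He should take the first variant and proceed with the normal pump-power checks.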